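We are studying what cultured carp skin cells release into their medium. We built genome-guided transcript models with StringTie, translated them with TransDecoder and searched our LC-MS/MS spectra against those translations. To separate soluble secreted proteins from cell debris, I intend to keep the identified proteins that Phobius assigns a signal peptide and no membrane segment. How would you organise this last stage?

Applied straight away, that filter could write off real secreted proteins as debris. Mapping to a genome does not verify start codons. TransDecoder can still prepend residues that are never translated, leaving a signal peptide so far inside the sequence that Phobius reports a membrane helix.

Score all your identified proteins first, 5′-partial models included. Set aside those with an early helix but no signal peptide. Try helices beginning up to about residue 70, and go further if you are still recovering proteins there, as no cutoff has been validated.

Now make the essential correction. Walk upstream from each helix to the first methionine you meet, make it residue one and give the shortened protein back to Phobius. Adopt the edit only when a signal peptide emerges. If you meet no methionine, leave the case undecided. Combine both rounds of positives before applying your membrane filter.

Tag the edited entries, because true anchors can pass after shortening. Your spectra offer a useful check: peptides from a deleted stretch are evidence against that edit.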